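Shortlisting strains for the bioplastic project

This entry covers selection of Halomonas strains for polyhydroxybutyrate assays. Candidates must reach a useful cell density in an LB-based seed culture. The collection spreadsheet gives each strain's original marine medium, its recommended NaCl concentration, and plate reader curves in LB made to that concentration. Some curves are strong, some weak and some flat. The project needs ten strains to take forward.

These curves arise when a salt value from one medium is carried into another. Halomonas salt requirements change with the base and are often higher in LB, for reasons that remain unclear. Ranking the spreadsheet as it stands could discard good candidates that were merely given too little NaCl.

1. Retest candidates in 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, including those listed as preferring low salt. This step matters most, because it recovers the majority of low-salt failures without supplements. With Miller premix, add 70 g NaCl, as 10 g is already present.
2. Run LB with 20 g total NaCl per litre alongside it, because some strains perform better there.
3. Use whichever of 28 °C and 37 °C is closer to the recommended or isolation temperature, to limit failures caused by temperature.
4. Preculture in each test medium and in the original medium, which reveals dead stocks. Wait up to 14 days after inoculating from the freezer, since an overnight check misses slow starters.
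5. Subculture each recovered strain in the same medium to exclude growth on carryover.
6. Set replicate wells to OD600 0.05 and blank every formulation separately, because backgrounds can differ. Continue to stationary phase, usually two to six days.
7. Obtain maximum OD600 and the slope of ln(OD600) against time across at least two hours of exponential growth. Both are needed, since similar rates can end in different densities, often higher at 8%.
8. Rank strains at their best tested condition, and enter medium and NaCl beside each of the ten selected. Measure every candidate, as close 16S relatives can behave differently.
9. Return strains that fail at the recommended, 2% and 8% levels to their original medium. Note a nutrient requirement only after adding that nutrient restores growth.

These salt levels are starting points, so check intermediate ones for finalists. Polymer content still needs its own assay.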